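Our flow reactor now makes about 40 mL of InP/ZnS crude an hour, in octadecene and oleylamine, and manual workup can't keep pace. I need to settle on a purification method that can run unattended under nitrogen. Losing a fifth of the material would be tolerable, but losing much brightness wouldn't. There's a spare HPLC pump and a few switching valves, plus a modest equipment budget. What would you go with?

I'd go with automated capture on nonporous, octadecyl-silanized glass beads, provided a small trial preserves brightness. Expect roughly one precipitation's purity and a fifth lost. It's a CdSe/ZnS method, unproven for InP/ZnS, which alcohols can dim.

Pack a 24 mL column with 70 to 110 μm beads and use dry, degassed solvents. Condition with methanol, then load 2 mL of crude alongside methanol. They don't mix, so the dot-bearing oil coats the beads, whereas loading with ethanol makes flocs that don't stick. Wash with two elution volumes of methanol (one being the volume that clears a dye pulse), then half a volume of ethanol, the stronger extractant. Elute with hexane, using a timed valve or visible absorbance detector to send the dots to a nitrogen-blanketed receiver. With ten-minute cycles at 10 mL/min, you'd need four times that bed and flow, so budget for extra pumps.

Before scaling up, check recovery by absorbance, residual octadecene by NMR, and quantum yield immediately and the next day. If brightness falls, try about 0.1% oleylamine in the eluent or receiver, since bound amine comes off on dilution. Also let some crude stand cold overnight, as any zinc salts that settle out would block the column.

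If they still dim, use size exclusion in toluene on Bio-Beads S-X1, swollen overnight. Injections should be about 3 to 5% of bed volume, so two 5 cm by 30 cm glass columns, each taking 20 mL hourly near 10 mL/min, would match your output. The dots elute first. These beads are soft and raw crude can foul them, so set a low pressure cutoff and test repeated injections on a small column.

Either way, solvent runs to a litre or more an hour, so plan on recovering it and concentrating the product. For unattended running, add a buffer vessel, an inline filter, and a ventilated spill tray with leak and level shutoffs. Use stainless steel lines where possible, because oxygen permeates PTFE.

If that solvent use is unacceptable, or you expect to scale further, choose diafiltration with a solvent-resistant membrane, screening around 5 to 10 kDa. Five to seven volumes of toluene should remove most small molecules, but retention and fouling need testing. Continuous extraction with methanol alone is less attractive here because it removes octadecene poorly.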